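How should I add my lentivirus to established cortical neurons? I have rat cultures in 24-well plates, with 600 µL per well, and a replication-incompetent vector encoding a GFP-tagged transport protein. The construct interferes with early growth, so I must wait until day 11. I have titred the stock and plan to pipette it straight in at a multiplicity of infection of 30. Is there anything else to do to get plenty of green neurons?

**Best answer:** Add hyaluronidase along with the vector. By day 11, neurons are surrounded by a hyaluronan-rich matrix whose pores can be smaller than the particles, so vector alone will probably miss cells you could have labelled. Polybrene is a poor remedy because it is toxic to neurons.

That morning, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. Leave 400 µL of conditioned medium in each well, minus your vector volume. Add 200 µL of warm enzyme, then the vector, and rock gently. This gives 30 U/mL. Leave both on for at least 48 hours, then return to changing a third of the medium twice weekly. This dose should not noticeably increase death, but don't go higher: 100 U/mL can harm young cultures.

After a week, count GFP-positive cells among NeuN-positive cells. The supporting evidence is modest, so include sister wells at 0 and 10 U/mL, and check death with propidium iodide and Hoechst three and seven days after treatment. Reduce or drop the enzyme if it alters your transport readout.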